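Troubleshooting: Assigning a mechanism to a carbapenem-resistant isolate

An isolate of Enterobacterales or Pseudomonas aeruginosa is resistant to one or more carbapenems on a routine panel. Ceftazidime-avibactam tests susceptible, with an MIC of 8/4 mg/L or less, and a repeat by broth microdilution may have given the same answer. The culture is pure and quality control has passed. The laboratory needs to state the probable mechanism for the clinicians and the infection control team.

Keep metallo-β-lactamases (MBLs) under consideration until you have tested for them. Although avibactam does not inhibit them, some active producers appear susceptible at the zinc levels of standard media. Microdilution shares this weakness, and quality control does not detect it.

1. Word the provisional report cautiously. For Enterobacterales, favour KPC, OXA-48-like enzymes, or ESBL or AmpC with porin loss, and describe an MBL as "less likely, not excluded".

2. In every species, run PCR or a lateral flow assay that includes NDM, VIM and IMP, preferably before ceftazidime-avibactam is given. This is the decisive step.

3. When neither assay is available, or gene and phenotype conflict, measure activity. Prepare two broth suspensions, one containing 5 mM EDTA. Incubate a 10 µg meropenem disk in each for four hours, transfer both to a susceptible E. coli lawn, and incubate overnight. Carbapenemase activity without EDTA, together with a zone gain of 5 mm or more with it, points to an MBL. A serine carbapenemase in the same isolate can conceal the gain. Sequence inactive carriers to look for a damaged gene before attributing anything to zinc.

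4. On finding an MBL, warn the treating team that the susceptible result is unreliable. Clinical response is uncertain, as zinc can also be scarce at infection sites.

5. To investigate an active producer, run replicate MICs with no added zinc and with several zinc sulfate additions across about 0.07–0.17 mM. Include control strains and growth controls. Resistance often emerges, but its absence excludes nothing. Support for this step is limited to few isolates and systems. Never report routinely from these unvalidated media, which may distort other drugs' results.

6. Establish your local miss rate, since collections differ widely. Screen carbapenem-resistant isolates for MBL genes whatever their ceftazidime-avibactam result, then divide susceptible carriers by all carriers.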